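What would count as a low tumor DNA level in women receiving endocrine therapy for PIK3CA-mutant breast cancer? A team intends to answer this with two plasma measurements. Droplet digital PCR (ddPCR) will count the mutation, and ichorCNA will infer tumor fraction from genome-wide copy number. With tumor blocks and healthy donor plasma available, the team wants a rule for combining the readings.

Start with the molecules. A nanogram of human DNA holds about 300 copies of a locus. Assaying m nanograms at allele fraction f gives 300mf mutant copies on average, so the Poisson chance of getting none is exp(−300mf). For 3 ng at 0.1%, that is about 40%. Moreover, ddPCR counts only DNA carrying the chosen mutation, so a negative cannot cap total tumor DNA.

In RAS/BRAF-mutant colorectal cancer with liver spread, some ddPCR-negative plasma scores above 5% by ichorCNA. If breast cancer behaves similarly, calling every negative "low" could misclassify patients.

Now consider read depth. In a diploid background, one extra chromosome copy at tumor fraction t raises coverage by t/2, only 2.5% when t is 5%. How well your workflow reads such shifts must be measured. Low-burden scores stall near 5% in some plasma datasets, but fall below 3% or to zero in many others, even with tumor DNA present.

The procedure follows from these limits.

1. Sequence known low-burden patient samples and a few healthy samples excluded from the normalization reference. Donors alone may make the floor look too low.
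2. Plot scores against positive ddPCR fractions, examining those under 5% separately. Treat a flat stretch as unquantifiable. Without one, apply no 5% floor. Never translate zero as tumor-free.
3. For negatives well above the floor, calculate exp(−300mf) at the expected fraction, and repeat with more DNA if it is appreciable.
4. Search those plasmas for the block's copy number pattern or another tumor mutation. A second program using the same reads supplies no independent evidence.

A student asks, "Does anybody understand why only some datasets get stuck at 5%?"

That is unsettled, and it happens even at 6× coverage with low-purity settings. Measure your own floor, count negatives with a tumor match as supported misses, and list the unmatched high scorers as unresolved.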